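Anyone glancing at infrared readings from a wheat leaf might decide that its underside is wetter than its top. But the leaf has only one bulk water content, and the gap probably comes from structure or composition affecting the same wavelengths. A measurement sensitive to two things can't tell you which of them separates your samples.

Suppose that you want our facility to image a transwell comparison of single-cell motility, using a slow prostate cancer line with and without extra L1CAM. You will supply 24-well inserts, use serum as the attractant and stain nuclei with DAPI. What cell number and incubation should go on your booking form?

Our nuclear count is also sensitive to two things. Motility is what you're after, like the leaf's water, while adhesion between cells intrudes as leaf structure does. Packed together for long periods, L1CAM cells probably anchor each other to the upper surface, and can finish behind controls that they would outrun alone. You can keep to one face of a leaf, but here the difference comes with your construct, so you must give it less chance to act.

We recommend about 2 × 10⁴ cells per insert and early fixation, even for slow lines. Book a pilot of both lines at 4, 8 and 16 hours, and pick the first countable time with mostly single cells on top. Bring companion inserts at 2 × 10⁵, fixed at the same times. We will scan whole membranes and return a ratio for each density. Where they conflict, quote both and base motility claims on the sparse one.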